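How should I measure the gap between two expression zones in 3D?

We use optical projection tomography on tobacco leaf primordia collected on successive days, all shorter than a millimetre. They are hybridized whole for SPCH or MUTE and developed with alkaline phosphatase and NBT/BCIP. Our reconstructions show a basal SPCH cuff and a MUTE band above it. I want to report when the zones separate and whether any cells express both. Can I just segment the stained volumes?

Segmenting them could give you a gap where the genes actually overlap. NBT/BCIP can leave dispersed SPCH cells unstained beyond the cuff, and tomography inherits that omission. The important change is to tyramide amplification with confocal imaging, even for samples carrying a single probe.

1. Hybridize DIG probes to separate primordia for regional maps. For co-expression, combine DIG-labelled SPCH with FITC-labelled MUTE. Include sense controls.
2. Finish the stringency washes, quench native peroxidase with hydrogen peroxide, and block.
3. Incubate with mouse anti-DIG, wash, add peroxidase-conjugated goat anti-mouse, and wash again.
4. Add Alexa Fluor 488 tyramide. Begin with the kit's conditions, adjusting antibodies and timing until sense samples show nothing.
5. For double labelling, inactivate the first peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. A control lacking the anti-rabbit conjugate should have no 594 signal.
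6. Soak for two days in 1% Calcofluor White in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v).
7. Mount in ClearSee and scan the entire length, one channel at a time. Score granular clusters inside cell walls, confirming their epidermal position in orthogonal views.
8. Divide each positive cell's distance from the base by primordium length, and plot this against primordium length. Repeat without the petiole if it is nondividing. Should you compare species, scale the length axis by mature leaf length.

Examine at least twelve primordia, because each may hold only a handful of double-positive cells. Exchange the labels before believing a negative, since a FITC probe can fail where DIG works.

Support for this sort of missed domain is limited and qualitative, so your reconstructions may prove accurate. Processing same-sized primordia both ways will tell you. Until then, use them as a survey of strong expression and leave the separation date open.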